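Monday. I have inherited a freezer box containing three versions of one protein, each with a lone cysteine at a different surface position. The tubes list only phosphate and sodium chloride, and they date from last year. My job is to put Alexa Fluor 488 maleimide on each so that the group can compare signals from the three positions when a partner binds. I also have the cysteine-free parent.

The comparison means nothing unless each dye sits where we intend, so what could prevent that? After a year without reductant, these cysteines may have paired into disulfides. I would normally trust TCEP, but some such dimers resist it. The evidence for that is narrow and the reason unknown, so I will test each variant myself.

My first task is a nonreducing gel with three lanes per variant: untreated, TCEP, and 10 mM DTT for half an hour at room temperature. No batch gets dye until its double-mass band has essentially gone.

Next I will desalt carefully, because leftover DTT would use up the maleimide, and go directly into fivefold dye for two hours at pH 7.4. The parent gets identical handling and should remain almost colorless.

If yields disappoint, I must recheck reduction and desalting. Leaving the tubes overnight could label lysines, and a healthy binding curve would never warn me. I will aim for one dye per protein and book tryptic mapping by tandem mass spectrometry, since counting dyes cannot locate them.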